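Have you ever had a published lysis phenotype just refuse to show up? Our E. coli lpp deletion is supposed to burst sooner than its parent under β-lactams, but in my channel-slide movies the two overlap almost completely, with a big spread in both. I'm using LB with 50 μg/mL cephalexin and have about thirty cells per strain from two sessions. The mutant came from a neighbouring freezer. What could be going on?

I'd verify the mutant first, though thirty variable cells per strain could also hide a real difference.

- The strain may be wrong. Streak both and run PCR across lpp. The mutant should also be more sensitive to SDS with EDTA. Confirm that your parent matches its background, and reorder if in doubt.
- Scatter may mask the shift. Run both side by side at an OD600 near 0.2, with about 100 cells each on three days, and compare within days.
- You may be timing the wrong interval. Cephalexin causes variable filamentation first, so rescore your movies from bulge appearance to lysis. If you perfuse the slides, score detachment separately, since flow can pull off bulges that then stop growing and persist, inflating lifetimes.
- Conditions may differ. Match the paper's drug, dose, salt, magnesium and use of pads or flow, since these affect bulge stability.

If they still overlap, compare bulk OD lysis curves, including ampicillin.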